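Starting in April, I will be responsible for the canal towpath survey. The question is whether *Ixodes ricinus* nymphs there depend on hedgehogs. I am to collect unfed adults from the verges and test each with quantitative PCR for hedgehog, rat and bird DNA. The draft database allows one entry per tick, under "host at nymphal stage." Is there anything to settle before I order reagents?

That heading claims too much. Reared on membranes in a lab, this species sometimes shows its larval host in adulthood, so a hedgehog signal could date from either meal. The picture varies by laboratory, and I need ours. I'll run adults raised on bird blood and then cattle blood, some just molted, beside controls raised on cattle alone, adding a cattle assay. Only frequent cattle detections with no bird detections would justify the heading. Meanwhile, I'm renaming it "larval or nymphal meal, stage unresolved."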